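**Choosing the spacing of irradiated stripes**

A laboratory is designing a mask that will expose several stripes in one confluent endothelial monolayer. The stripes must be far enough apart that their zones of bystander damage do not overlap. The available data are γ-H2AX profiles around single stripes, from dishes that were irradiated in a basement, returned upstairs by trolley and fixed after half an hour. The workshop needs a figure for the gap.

The gap should exceed twice the reach of the damage, but these profiles may understate that reach. Although mixing might seem to spread a signal further, confluent cells appear to regenerate it through ATP release, IP3 and calcium. Movement probably disperses the messengers that collect above the cells and sustain this relay, reducing damage even millimetres away. Shams cannot reveal the loss because they have no radiation-induced signal. Measure the reach again as follows.

1. Most importantly, keep dishes warm and still from exposure to fixation. Add any drugs beforehand and leave the medium unchanged.
2. If the trolley must remain in use, run moved and stationary groups with separate shams and identical fixation times.
3. Place radiosensitive film under each dish and draw the border at two thirds of maximum intensity. Confirm that a dose at the film's detection limit causes no response.
4. For each distance bin, calculate 100 × positive nuclei / total nuclei and subtract the sham percentage. Verify low-magnification scores against high-magnification foci measurements.
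5. Estimate handling bias as stationary excess minus moved excess over a predefined band. Keep absolute values alongside any profiles normalised to the border.
6. Vary time and dose, since damage may peak hours later and need not grow with dose.
7. Test the relay with hemichannel or purinergic blockers. These also reach irradiated cells, so isolate bystander signalling by electroporating impermeant calcium, IP3 or reactive oxygen inhibitors outside the field, with vehicle controls.

Set the gap above twice the greatest stationary reach, then check it with a prototype mask. Do not simply scale up the old profiles. Support for the movement effect is thin, dilution is an inferred explanation, and no general correction factor exists. Sparse cultures, other cell types and later times may behave differently.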